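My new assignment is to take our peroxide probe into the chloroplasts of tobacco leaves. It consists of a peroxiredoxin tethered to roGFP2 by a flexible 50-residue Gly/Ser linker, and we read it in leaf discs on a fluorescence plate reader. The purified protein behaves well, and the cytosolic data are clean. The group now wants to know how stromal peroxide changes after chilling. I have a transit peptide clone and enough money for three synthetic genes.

I could simply attach the transit peptide, but none of our validation shows that this protein can be imported. In NTRC–roGFP2 fusions, a linker of 45 residues can prevent organelle accumulation, while one of 30 allows it and leaves sensing intact. Ours is longer still, and the plate reader will not tell me which compartment is glowing.

So I will spend the three genes on length. The main construct gets 30 residues, the comparison keeps 50, and the third gets about 20. All will share the same transit peptide and linker composition. Stronger peptides and different compositions can wait, since they are untested fixes.

I will image each against chlorophyll fluorescence. Diffuse cytosolic signal would suggest failed targeting, while darkness might also mean poor expression or degradation. I will then compare the purified variants' peroxide responses with matching catalytically inactive controls, because too short a tether could hinder contact between the domains.

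The evidence comes from just one other sensor, so 30 is no guaranteed cutoff. I will keep whichever variant both localizes and senses.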